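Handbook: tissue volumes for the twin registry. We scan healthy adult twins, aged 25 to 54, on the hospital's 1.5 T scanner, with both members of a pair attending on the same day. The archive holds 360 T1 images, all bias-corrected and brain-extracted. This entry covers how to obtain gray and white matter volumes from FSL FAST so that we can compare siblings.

1. Run FAST in native space without priors, and inspect the partial volume maps for recurring errors. This choice matters most. MNI priors can inflate white matter at gray matter's expense even when they only initialize the fit, and averaging such segmentations retains some of that shared bias.
2. Sort scans by decade, so each twin gets age-appropriate priors.
3. Within each decade, equalize gray matter intensity, align rigidly to MNI to preserve size, and average. Repeat nonlinear registration and averaging, coarse to fine, until the root mean square change between templates plateaus.
4. Carry the partial volume maps through the final transforms and average each tissue. These averages are our priors.
5. Register them to each twin and rerun FAST with `-A` (priors), `-a` (transform) and `-P`. Without `-P`, they only start the fit, and age matching may gain nothing.
6. Check Dice overlap and signed volume differences for each tissue against manually labeled, held-out scans, alongside prior-free and MNI-seeded runs. The evidence is limited, particularly past 40, and the expected gain over using no priors is in gray matter.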